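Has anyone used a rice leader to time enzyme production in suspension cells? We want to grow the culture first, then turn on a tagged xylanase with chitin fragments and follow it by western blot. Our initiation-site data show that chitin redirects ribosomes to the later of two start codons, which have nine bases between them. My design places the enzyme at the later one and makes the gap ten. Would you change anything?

Yes, I would add about 15 nucleotides to the gap, making 25, and also place a strong plant Kozak context directly before the earlier start. With only a frameshift, ribosomes that overlook that start will produce xylanase throughout growth. Use both modifications, as each by itself may leave a resting band. Retain the full leader. A strengthened start can still be bypassed on elicitation, even with the gene's own downstream sequence gone. Transfer to rice is uncertain because the approach derives from a single leader, so blot untreated and treated cultures before scaling up.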